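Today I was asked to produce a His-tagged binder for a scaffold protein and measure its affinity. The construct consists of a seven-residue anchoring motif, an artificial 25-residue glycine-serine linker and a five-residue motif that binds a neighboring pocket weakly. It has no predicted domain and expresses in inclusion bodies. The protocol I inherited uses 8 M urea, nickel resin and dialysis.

Is there anything here that urea could permanently spoil? That worry applies when the natural stretch between two motifs holds local structure that lets both bind at once. Such structure may fail to return after dialysis, and the anchor then keeps binding while the second pocket goes largely unfilled.

My motifs, however, are short and joined by glycine and serine, which make a flexible tether. There is no positioning structure to lose, and the chain should sample the same conformations once the urea is gone. The inherited protocol is appropriate, and I have no reason to develop a native preparation.

I will dissolve the inclusion bodies in fresh 8 M urea, keeping the solution unheated to limit carbamylation. After clearing it by centrifugation, I will load the nickel resin, wash and elute. Then I will dialyze into assay buffer, using a membrane tight enough to retain this small construct. Once I have checked purity, mass and concentration, I will run an equilibrium titration against the scaffold and report the dissociation constant.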